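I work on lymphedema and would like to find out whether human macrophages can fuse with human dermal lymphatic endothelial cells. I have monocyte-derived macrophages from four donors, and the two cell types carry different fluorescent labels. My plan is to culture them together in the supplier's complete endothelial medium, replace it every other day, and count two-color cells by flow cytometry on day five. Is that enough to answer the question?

A nearly empty double-positive gate could persuade you that human cells cannot fuse, when your medium might be responsible. Rodent macrophages and lymphatic endothelial cells rarely fuse in abundant serum, and do so several times more often, or better, without it. Neither human cells nor complete endothelial media have been validated in this assay, so begin with a pilot.

Let each donor's cells settle overnight with the endothelial cells in 10% FBS, starting at 1:1 and at a density that gives contact. Rinse three times using calcium- and magnesium-free DPBS. Put your main wells into low-glucose DMEM with 1% fatty-acid-free, low-endotoxin BSA and no serum or growth factors. Put matched wells into DMEM with 10% FBS and into your supplier's medium. Sample daily until day five, reporting double-positives as a percentage of all live single cells bearing the endothelial label.

Primary endothelium may tolerate starvation badly, so follow survival in starved monocultures, and mix those at harvest for a background sample. Because macrophages swallow dead neighbors, confirm microscopically that candidates have several intact nuclei and both labels throughout.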